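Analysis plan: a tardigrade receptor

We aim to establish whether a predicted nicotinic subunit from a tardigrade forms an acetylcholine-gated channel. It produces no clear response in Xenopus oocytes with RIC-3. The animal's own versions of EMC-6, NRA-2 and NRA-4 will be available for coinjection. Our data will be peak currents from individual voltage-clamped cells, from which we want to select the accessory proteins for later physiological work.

The primary comparison will be between the three-helper pool and the best single addition. Testing only the pool could miss a working helper: in Brugia malayi ACR-16, the weak rescue obtained by adding NRA-2 to RIC-3 diminishes or vanishes in pools. That effect is not established for other silent receptors or for a species' own helpers, and certain receptors need combinations, so we will test both arrangements.

One oocyte batch will supply five groups, each expressing the subunit and RIC-3. They will additionally receive nothing, EMC-6, NRA-2, NRA-4, or all three. Presumed partners will thus be assessed separately. A related receptor of proven function will be recorded in the same session.

We will borrow conditions workable for filarial ACR-16 as a starting point: 12.5 ng of each cRNA in 50 nL, with 100 µM acetylcholine on day two. Groups will be compared again on day three to catch slowly developing currents, though waiting is not expected to rescue a silent channel. All comparisons will stay within a batch and day.

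The strongest condition will be retested in an independent batch. We will match total RNA using an unrelated cRNA, so that interference can be distinguished from RNA load. If only the positive control responds, we will make no claim about pooling and will move first to pairs.

If responses stay tiny or absent, we will try the intracellular loop of a well-expressing relative and rescreen singly and pooled. The Ascaris suum loop helps the Brugia receptor, very variably, but a benefit here would have to be shown. Chimera pharmacology will be reported as approximate, with shifts assessed by comparing the reciprocal chimera against its well-expressing parent.

No candidate will be rejected without its individual test. We will select the pool only if its current reaches or surpasses that of the best single addition, and otherwise use that single helper.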